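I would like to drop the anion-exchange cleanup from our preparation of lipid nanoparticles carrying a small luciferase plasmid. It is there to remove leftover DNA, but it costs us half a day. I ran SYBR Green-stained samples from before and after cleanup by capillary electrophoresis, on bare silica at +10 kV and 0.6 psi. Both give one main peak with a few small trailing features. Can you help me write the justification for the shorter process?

Your traces were recorded at positive polarity, where leftover plasmid hides under the stained particles. They could look alike even if cleanup removes substantial DNA. Those conditions suit mRNA, but your decision needs a new measurement.

Suppress electroosmotic flow with a one-minute dynamic neutral coating rinse instead of NaOH. Then rerun both samples at **−10 kV with 0.6 psi forward pressure**, in 25 mM Tris, pH 8.0, with 1:10,000 SYBR Green. Free plasmid should now come well before the particles. Verify that peak by spiking.

For totals, disrupt aliquots for ten minutes before staining, using enough propanol (10–50%) for release to plateau. Quantify against matrix-matched plasmid standards, correct for dilution, and take 100 × free / total. Area shares mislead because enclosed DNA is shielded.

The assay is not yet well validated, so demonstrate linearity and show that you can detect and recover a spike at your acceptance limit. You can justify dropping the cleanup if untreated batches consistently meet that limit.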